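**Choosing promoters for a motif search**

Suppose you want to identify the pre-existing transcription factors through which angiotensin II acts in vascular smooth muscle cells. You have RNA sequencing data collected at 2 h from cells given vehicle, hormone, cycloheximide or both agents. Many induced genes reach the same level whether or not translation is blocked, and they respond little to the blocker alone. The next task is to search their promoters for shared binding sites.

A search run on this list could credit a newly made transcription factor with the initial response. The list may include second phase genes that were substantially inhibited at 1 h but recovered by 2 h. Their promoters would contribute motifs from the wrong stage of the cascade.

Recovery probably occurs because cycloheximide stimulates stress kinases and stops feedback repressors from being made, allowing RNA to keep accumulating. It can happen even when the drug alone does little. The gene list must therefore rest on earlier samples.

1. Locate each gene's first rise with a hormone time course at 0.5, 1, 2 and 4 h. Speed alone cannot classify it, since second phase genes can appear within an hour and immediate early genes can start late.
2. At onset and afterwards, measure vehicle (U), hormone (S), cycloheximide (C) and both (B). Begin with 20 μM drug, given 10 minutes ahead, and keep total exposure equal in C and B.
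3. At each time with significant induction, use unlogged, normalised expression to compute inhibition as 1 − (B − U)/(S − U). Repeat with 1 − (B − C)/(S − U), which assumes an additive drug effect, and mark disagreements.
4. Assign genes as immediate early when inhibition remains under 20% from onset, including superinduced genes. Assign early inhibition of 20–80% as probable second phase, whatever happens later. Reserve clear second phase for inhibition over 80% without a drug-only effect.
5. Search the immediate early promoters, treating second phase promoters as a separate set. Leave out genes whose resistance is known only from a time after their onset.

The thresholds are conventional, and partial inhibition suggests only that full induction requires new protein. Evidence for recovery comes from grouped transcripts in one cell type with one stimulus. To see whether it occurs in smooth muscle, plot the four conditions and look for an early gap between S and B that later closes.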